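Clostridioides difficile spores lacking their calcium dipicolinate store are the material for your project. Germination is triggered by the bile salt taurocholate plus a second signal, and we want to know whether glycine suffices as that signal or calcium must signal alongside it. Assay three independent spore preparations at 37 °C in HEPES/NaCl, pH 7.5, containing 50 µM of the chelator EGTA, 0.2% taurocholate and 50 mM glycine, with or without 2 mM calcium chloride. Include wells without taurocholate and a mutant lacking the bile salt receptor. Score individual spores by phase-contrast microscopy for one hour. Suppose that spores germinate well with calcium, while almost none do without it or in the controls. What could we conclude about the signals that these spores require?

Spores without calcium dipicolinate have wetter, less refractile cores, so their darkening is harder to see. However, you are scoring them individually and can see the change with calcium, so poor contrast is unlikely to explain the difference. Taurocholate is also a detergent, and calcium might have nonspecific effects, but the receptor mutant and the wells without taurocholate tie the response to the normal pathway. The extra salt from 2 mM calcium chloride should matter little in buffered saline.

EGTA needs more thought. It is there to remove stray calcium, but it can also pull metal from the spores themselves. At pH 7.5 it binds calcium with a dissociation constant of tens of nanomolar, so 50 µM can hold free calcium extremely low, and it binds zinc and manganese tightly too. The proteins that relay the signal and digest the cortex lie outside the core, where a small chelator may reach them. If any need bound metal for stability or activity, the spores could sense glycine perfectly well and still stay bright.

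Adding 2 mM calcium, a fortyfold excess, supplies the proposed signal but also saturates the EGTA. It could thus refill structural sites or spare other metals from chelation. A missing signal and disabled machinery predict the same result, and your negative controls would stay dormant either way.

You could conclude that calcium restores receptor-dependent germination in EGTA under these conditions, but not that it must signal alongside glycine. I am confident of that limit, though unsure whether EGTA actually impairs these spores. Since they already lack their main calcium store, add a comparison using well-washed spores without EGTA or added calcium, across a range of glycine concentrations, with residual calcium measured in that mixture. Germination at trace calcium far below the stimulating range would favour glycine sufficing as the second signal, whereas continued failure would strengthen the case for a calcium requirement, still leaving open which step needs it.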